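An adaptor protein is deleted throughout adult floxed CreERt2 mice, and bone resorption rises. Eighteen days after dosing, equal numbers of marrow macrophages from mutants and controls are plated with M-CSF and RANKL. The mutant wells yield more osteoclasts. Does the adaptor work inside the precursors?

The usual subtraction, mutant minus control, measures I + E: the intrinsic effect plus conditioning by the animal. E could be everything, and more mice cannot remove it.

To eliminate E, isolate macrophages from never-dosed mice, split them between 4-hydroxytamoxifen and vehicle, and verify deletion before adding RANKL. The halves share one history, so their difference in Cre-positive cells is I + T, where T is the drug's effect. Cre-negative cells give T alone. Subtracting yields I. An estimate tightly around zero favours action elsewhere, although earlier progenitors remain untested.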